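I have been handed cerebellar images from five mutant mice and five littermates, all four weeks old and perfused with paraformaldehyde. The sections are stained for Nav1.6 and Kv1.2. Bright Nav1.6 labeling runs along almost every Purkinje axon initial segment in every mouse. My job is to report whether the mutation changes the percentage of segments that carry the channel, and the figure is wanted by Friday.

The usual approach is to score the existing slides blind and compare genotypes, and its flaw is that segments containing the channel can look empty. Paraformaldehyde probably masks the epitope, and a weak antibody can leave too little signal. The undercount can fall harder on one genotype even with matched processing. If these mutants looked deficient, I would stain glyoxal-fixed tissue with a better antibody before claiming even reduced levels, because such a deficit can disappear entirely.

But almost every segment is bright in every mouse. That artifact works by creating false negatives, and I have hardly any negatives to explain. Detection was adequate for this question, so I will count the images I have.

1. I will have a colleague code the files so that I cannot see genotype.
2. I will find initial segments in the Kv1.2 channel, using the basket cell pinceau that surrounds each one. Choosing them by Nav1.6 would guarantee a positive result, and adding ankyrin-G would not help much because it crowds the granule layer.
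3. I will confirm that every animal has clear pinceaux, since they supply my denominator.
4. I will turn on the Nav1.6 channel and score each marked segment by one fixed criterion.
5. For each mouse, I will calculate 100 × Nav1.6-positive segments / Kv1.2-identified segments.
6. I will decode the files and report the genotype difference with its confidence interval, treating mice as the replicates.

If the counts bear out the appearance of the images, I will write that nearly all Purkinje initial segments contain Nav1.6 in both genotypes. That statement does not establish equal amounts of channel or equal sodium current, and a question about function would need recordings. Friday's figure needs no new tissue.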